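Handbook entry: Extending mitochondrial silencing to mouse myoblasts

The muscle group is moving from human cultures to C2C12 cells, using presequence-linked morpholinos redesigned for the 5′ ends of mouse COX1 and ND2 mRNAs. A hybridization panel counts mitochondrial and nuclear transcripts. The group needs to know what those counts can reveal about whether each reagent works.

1. Judge silencing by labeling fresh mitochondrial proteins under emetine, titrating from about 2 µM conjugate with an endosomal delivery reagent. Counts alone cannot decide, because a blocked transcript may remain abundant.
2. Allow for an early, pronounced drop in COX1 RNA. Human cells can show one despite the non-cleaving chemistry, so it need not signal toxicity. The evidence comes from one human line and must be checked in mouse.
3. Count each target separately in samples from intact cells. ND2 need not follow COX1, and isolated mitochondria do not reproduce the drop.
4. Sample from a few hours to 72 hours, normalizing to nuclear and untargeted mitochondrial RNAs. Assess selectivity within 48 hours, before broader declines may begin, and check mitochondrial DNA.
5. Add an oligo binding roughly 200 nucleotides in. Binding there should reduce neither translation nor RNA.
6. Test thiamphenicol with and without the blocker, reading both synthesis and RNA, because impaired translation is the suggested cause. Interpret it cautiously, as labs inexplicably find less, more or unchanged COX1 mRNA with ribosome inhibitors.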